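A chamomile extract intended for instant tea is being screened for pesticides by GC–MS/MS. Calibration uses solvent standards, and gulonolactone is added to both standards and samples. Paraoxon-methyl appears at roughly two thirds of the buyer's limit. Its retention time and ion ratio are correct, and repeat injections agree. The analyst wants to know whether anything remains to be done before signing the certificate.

Hold the lot and requantify by standard addition or matrix-matched calibration, confirming 70–120% recovery with an independent spike at the limit. Although oxons are expected to read high, paraoxon-methyl and fenchlorphos oxon can read about half their true level in herbal extracts, even with gulonolactone in every vial. Identity and precision checks miss this. The protectant, combined with matrix, may itself suppress these two while helping other pesticides. Evidence is limited, so check your chamomile by comparing extract spiked after cleanup, minus its unspiked response, against solvent standards, with and without protectant.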